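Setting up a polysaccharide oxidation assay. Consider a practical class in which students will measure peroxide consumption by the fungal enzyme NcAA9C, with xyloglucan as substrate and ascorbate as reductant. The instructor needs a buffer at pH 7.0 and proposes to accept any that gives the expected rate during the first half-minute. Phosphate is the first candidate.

That test misses two effects. Compared with MOPS, phosphate slows copper reduction in NcAA9C about tenfold and hastens inactivation, while leaving the initial rate unchanged. One reduction supports several cleavages, and enzyme loss takes time to show.

Judge a buffer against MOPS at matched pH on three readouts: reduction by anaerobic stopped-flow fluorescence, initial rate, and the full peroxide progress curve. At an early plateau, add fresh enzyme; renewed consumption demonstrates inactivation. For this class, prepare 50 mM MOPS at pH 7.0 and have students record the whole curve.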